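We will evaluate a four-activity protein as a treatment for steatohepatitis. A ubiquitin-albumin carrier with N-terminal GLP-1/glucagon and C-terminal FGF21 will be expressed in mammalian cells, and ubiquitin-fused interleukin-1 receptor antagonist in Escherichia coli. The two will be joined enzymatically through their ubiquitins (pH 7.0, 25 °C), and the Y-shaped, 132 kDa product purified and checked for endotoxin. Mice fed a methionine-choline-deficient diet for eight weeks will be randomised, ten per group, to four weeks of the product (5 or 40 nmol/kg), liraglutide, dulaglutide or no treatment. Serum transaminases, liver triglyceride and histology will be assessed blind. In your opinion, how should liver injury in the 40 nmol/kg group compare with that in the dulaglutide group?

Albumin prolongs circulation, while the four activities act in complementary ways: GLP-1 reduces intake, glucagon and FGF21 promote hepatic fat oxidation, and the receptor antagonist blocks IL-1-driven inflammation. Crowding could weaken binding, but the junction is between ubiquitins, leaving GLP-1/glucagon's essential N-terminus and FGF21's receptor-binding C-terminus free. A modest potency loss is unlikely to erase their effects at 40 nmol/kg.

Dulaglutide supplies only GLP-1 activity, whose benefits come largely through weight and glucose control. Those offer limited help to mice already lean and insulin-sensitive on this diet. I would therefore expect less injury with the high-dose product, with lower transaminases, liver triglyceride, steatosis and inflammation scores, although the margin is uncertain.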